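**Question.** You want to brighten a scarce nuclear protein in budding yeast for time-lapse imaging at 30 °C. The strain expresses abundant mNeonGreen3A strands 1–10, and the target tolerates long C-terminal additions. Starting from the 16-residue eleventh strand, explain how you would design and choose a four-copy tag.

**Model answer.** Repetition creates a high local concentration of a hydrophobic segment, and crowded hydrophobic material can lock itself away. Likewise, a gel film overloaded with poorly soluble drug can release less of it, probably owing to internal precipitation. Here, strands occupied with one another would recruit few large fragments, and the target might wrongly be judged too scarce to image.

In human cells, quadrupling the native strand adds only about 30% to the signal, probably because of self-association. Yeast needs its own test. I would remove the dispensable terminal aspartate and two methionines from each repeat, retaining five-residue glycine-serine spacers. I would append one or two aspartates to encourage repulsion, with or without tyrosine at position 12. Because single tags can mask the fault, I would choose by reference-normalised brightness of the fused arrays in yeast, alongside the native array.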